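Does a small difference imply a small effect? An immune receptor blocker is often judged against a DNA strand presumed to do nothing. At high concentrations that strand can also curb cytokine release, so strong inhibition registers as slight.

A knockout may likewise be judged against a control clone that, after selection, makes unexpectedly little of the protein in question. This possibly obscures the protein's normal influence. In each comparison, part of the effect may already be in the baseline.

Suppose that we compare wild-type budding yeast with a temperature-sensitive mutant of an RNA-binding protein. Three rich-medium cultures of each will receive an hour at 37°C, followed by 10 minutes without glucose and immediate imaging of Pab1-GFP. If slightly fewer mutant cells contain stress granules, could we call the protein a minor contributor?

That inference measures from a treated reference whose untreated value is unknown. Whatever the reference has already lost goes uncounted. Heated wild type resembles the inhibitory strand or the depleted clone, in logic though not in mechanism, and a central assembly factor could be ranked as marginal.

Because an hour at 37°C can itself inhibit granule formation, the gap cannot establish a minor role. Shift for about 10 minutes in prewarmed medium, or try an hour at 33°C, retaining half of each culture at 25°C. Remedy weak wild-type induction with less heat, leaving starvation at 10 minutes. Then confirm that the protein is inactivated, and ask how much more induction the mutant loses on shifting than wild type does.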